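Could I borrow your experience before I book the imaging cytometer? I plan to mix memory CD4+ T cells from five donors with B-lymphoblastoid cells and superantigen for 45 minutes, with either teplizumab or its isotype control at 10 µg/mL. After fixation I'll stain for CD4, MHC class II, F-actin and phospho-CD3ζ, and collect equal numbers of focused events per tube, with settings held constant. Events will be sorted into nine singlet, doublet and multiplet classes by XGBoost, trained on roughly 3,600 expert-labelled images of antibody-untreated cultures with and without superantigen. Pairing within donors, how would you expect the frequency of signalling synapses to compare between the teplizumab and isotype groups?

Superantigen bridges MHC class II on the B cell to the T cell receptor, promoting stable contacts with polarised actin and phospho-CD3ζ. Teplizumab binds CD3ε and has an Fc engineered for weak receptor binding. At 10 µg/mL, roughly 70 nM, it should occupy most CD3 and can disrupt productive receptor engagement and promote internalisation within 45 minutes.

Its partial agonism could work in the opposite direction by inducing some ζ phosphorylation. To reverse the comparison, however, it would have to create more signalling contacts than it disrupts. With little Fc-mediated bridging to B cells and superantigen already providing a strong stimulus, that is unlikely.

The classifier could also misread treated cells, having been trained without antibody. The most obvious cause would be teplizumab masking a CD3 stain, but this panel identifies T cells by CD4 and detects an intracellular ζ epitope, neither of which teplizumab blocks. Training with and without superantigen also covers both signalling and non-signalling contacts. A large error is therefore unlikely, and inspecting a sample of treated images would be a sufficient check.

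The expected result is a lower frequency of signalling synapses with teplizumab than with isotype in most or all donors, with some synapses remaining. The size of the reduction will depend on superantigen dose and each donor's responsive Vβ fraction. Reporting signalling synapses both per focused event and per T–B conjugate will help separate reduced pairing from reduced signalling within pairs.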